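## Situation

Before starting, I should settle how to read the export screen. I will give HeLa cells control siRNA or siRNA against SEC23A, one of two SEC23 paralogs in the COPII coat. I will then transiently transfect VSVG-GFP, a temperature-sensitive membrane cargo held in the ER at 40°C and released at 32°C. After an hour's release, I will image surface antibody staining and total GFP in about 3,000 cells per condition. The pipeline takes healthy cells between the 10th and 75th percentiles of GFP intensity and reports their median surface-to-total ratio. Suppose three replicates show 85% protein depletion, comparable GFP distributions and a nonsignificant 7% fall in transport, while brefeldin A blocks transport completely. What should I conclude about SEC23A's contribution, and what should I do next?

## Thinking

It is tempting to read a 7% fall as showing that SEC23A hardly matters. Failed knockdown is a poor explanation with 85% of the protein gone, and brefeldin A shows that the assay detects a block, although it says little about sensitivity to partial loss. Comparable GFP distributions rule out a simple difference in cargo expression between conditions.

But what would I expect depletion to do? SEC23B and the remaining SEC23A could still build coats, leaving a pathway that works with less capacity. A cell with modest cargo might export it normally, while a heavily loaded cell would develop a backlog. Transient transfection gives me a wide range of loads, and the 40°C hold releases each cell's stock at once. My pipeline then discards the brightest quarter, where a shortage should show most, and reduces the rest to a median. Matching the GFP distributions does not help with that, because both conditions lose the same informative cells.

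There are fair reasons to exclude bright cells, since they may be sick, contain aggregates or saturate the detector. Yet I can judge health and saturation directly, and overload common to both conditions will show in controls of equal brightness. An hour might also let slower cells catch up, but testing that needs a new experiment, whereas the load question can be answered from images I will already have.

I can therefore conclude only that this depletion has no detectable effect on one-hour surface delivery in moderately expressing cells, with the confidence interval setting the limit. A load-dependent defect is a real possibility, though far from certain.

My next step is to remove the upper percentile cutoff, keep healthy cells with unsaturated signals, and plot transport against total GFP in shared intensity bins, comparing conditions within each replicate. Curves that separate as cargo rises would suggest that SEC23A supplies capacity needed under heavy load. If they overlap throughout, I will deplete SEC23B alone and together with SEC23A to test redundancy before calling SEC23A dispensable.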